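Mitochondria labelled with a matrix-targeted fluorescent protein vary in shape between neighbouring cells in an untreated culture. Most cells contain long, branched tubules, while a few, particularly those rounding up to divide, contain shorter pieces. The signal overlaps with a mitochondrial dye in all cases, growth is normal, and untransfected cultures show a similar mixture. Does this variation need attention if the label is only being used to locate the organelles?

No, this is normal variation, and you can carry on using the label. Mitochondria continually fuse and divide, so neighbouring cells differ, and the network normally fragments during mitosis before reforming in the daughter cells.

You already have the controls that matter. Overlap with the dye shows that the label is in the right place, while normal growth and the same mixture in untransfected cultures argue against it disturbing the cells.

For locating the organelles, just choose moderately bright cells and keep illumination low. A short z stack helps with rounded cells, where tubules passing through a single plane can look like fragments.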